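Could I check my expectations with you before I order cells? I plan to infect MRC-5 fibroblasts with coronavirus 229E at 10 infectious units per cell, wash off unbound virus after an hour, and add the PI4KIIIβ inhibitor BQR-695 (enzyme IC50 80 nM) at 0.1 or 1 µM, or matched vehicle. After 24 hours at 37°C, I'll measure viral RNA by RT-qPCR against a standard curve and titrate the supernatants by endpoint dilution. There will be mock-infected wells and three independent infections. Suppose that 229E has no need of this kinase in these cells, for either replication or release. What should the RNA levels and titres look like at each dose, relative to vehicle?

The comparison rests on treated and vehicle wells differing only in kinase activity, so I would first ask whether the compound could lower yield by making the cells sick. A convincing drop in titre, say threefold or more, would take substantial cell loss or metabolic impairment. BQR-695 is a fairly selective inhibitor, your top dose is only about twelve times its enzyme IC50, and competition with cellular ATP will probably weaken its effect. Serious injury to fibroblasts within 24 hours is therefore unlikely. A viability reading on drug-treated mock wells would confirm this, whereas infected wells would confuse it with viral damage.

The other difference is that treated supernatants carry drug into the titration, and that does not cancel against vehicle. However, the endpoint will probably lie at a dilution of a thousandfold or more, leaving at most about 1 nM, far below the IC50. On your supposition, the virus would also be indifferent to inhibition of this kinase, provided the indicator cells behave like your MRC-5 cells.

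The remaining errors really are shared. Both arms receive the same inoculum and wash before the drug is added, are held at the same temperature, and are read against the same standard curve. Leftover input virus should be small beside the yield of a productive infection.

You should expect viral RNA and titres at both 0.1 and 1 µM to be essentially the same as vehicle, at about 100%, with no consistent dose trend and no change in the ratio of RNA to infectivity. As a rough guide, ordinary scatter will be up to twofold for RNA and 0.3 to 0.5 log for endpoint titres. Mock wells should be negative. A reproducible, dose-dependent fall beyond that scatter in healthy cells would be a reason to question your supposition.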